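A tagged fragment of the yeast protein Sup35 slips into that protein's aggregates and makes them easy to follow. It can also abolish the size difference between normal and mutant aggregates, possibly by attracting the cellular helpers that break them up. The mutation then appears to do nothing.

Neuroscientists run a related risk with sensitive, slow calcium indicators, proteins that glow when neurons fire. At high levels in the mouse dentate gyrus, a memory region, these make the cells more excitable and can provoke seizures weeks later. The mechanisms differ, but each label becomes a participant in the events it records.

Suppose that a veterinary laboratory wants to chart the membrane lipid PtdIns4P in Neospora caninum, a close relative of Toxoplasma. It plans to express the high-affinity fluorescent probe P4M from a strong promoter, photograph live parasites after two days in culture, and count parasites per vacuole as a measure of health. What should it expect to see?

Like the fragment and the indicator, this probe attaches to something in active use, here a lipid that helps to direct secretory traffic. What follows has to be learned by experiment. In Toxoplasma, abundant P4M often creates a brilliant spot towards the cell's front, easily taken for the Golgi. It is a cluster of undersized vesicles holding the cargo of secretory packets called dense granules, whose maturation probably stalls for lack of free lipid. Growth looks normal. Neospora may yield the same false landmark, although that is only a suspicion.

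To settle it, the laboratory should stain a dense granule protein in parasites with the probe, with a non-binding mutant and with no probe, scoring at least 50 vacuoles in each of three replicates. An induced structure should appear as cargo clustering that depends on the working probe. The chart itself should start from a weak binder such as GOLPH3, using only cells dim enough for their cargo to resemble that of probe-free parasites.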